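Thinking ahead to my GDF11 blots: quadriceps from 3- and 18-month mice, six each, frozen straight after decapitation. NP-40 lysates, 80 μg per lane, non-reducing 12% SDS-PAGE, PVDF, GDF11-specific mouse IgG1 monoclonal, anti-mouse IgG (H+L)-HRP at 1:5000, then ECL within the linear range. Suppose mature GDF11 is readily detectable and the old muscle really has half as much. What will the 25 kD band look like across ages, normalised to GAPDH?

Mature GDF11 is a disulfide-linked dimer of roughly 12.5 kD subunits. Once it is extracted into NP-40, SDS separates it from any noncovalently bound prodomain, and without reductant it runs near 25 kD. Uncleaved precursor runs much higher. Some matrix-bound protein may remain in the pellet, but recovery would have to differ substantially with age to conceal a twofold change, and nothing here suggests that.

Blood in the unperfused muscle follows the same route, bringing mouse IgG that the H+L secondary will recognise. On a reducing gel, its light chains would run at 25 kD and could mask the decline, especially as immunoglobulin tends to rise with age. Here the interchain disulfides are preserved, so the light chains travel with intact IgG near 150 kD. Only naturally free light chain, or a little released during heating, remains near 25 kD. That is a small fraction of the total, and it would need to supply about a third of the young band, and double with age, to erase the difference. With GDF11 readily detectable, this is unlikely, and a secondary-only strip would confirm it.

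After transfer, the specific primary distinguishes GDF11 from similarly sized myostatin. The final step is division by GAPDH, which is abundant enough to saturate at 80 μg, so the stated linear range must cover that band too. Given that, any modest age-related drift in GAPDH would shift the ratio somewhat, but it would have to halve to cancel the effect.

The normalised 25 kD band should therefore be about half as intense at 18 months as at 3 months. A separate IgG band near 150 kD may appear, perhaps stronger in old muscle, without affecting that measurement.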